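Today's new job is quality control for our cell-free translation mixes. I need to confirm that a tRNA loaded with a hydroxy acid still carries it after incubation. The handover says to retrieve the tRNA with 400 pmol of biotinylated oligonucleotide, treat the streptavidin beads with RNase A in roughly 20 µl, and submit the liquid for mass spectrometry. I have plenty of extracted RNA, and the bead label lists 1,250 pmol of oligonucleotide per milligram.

I should work out the bead dose before pipetting. With digestion happening in a tiny volume around the pellet, a double helping could wipe out over half my signal while adding little capture. Multiplying probe by 1.25 and dividing by capacity gives me 0.4 mg. If I need greater sensitivity, I will load more RNA. I cannot assume the penalty carries over to this material, so I will try 0.2, 0.4 and 0.8 mg on one extract, three tubes each, and settle on the smallest that comes close to the top response.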